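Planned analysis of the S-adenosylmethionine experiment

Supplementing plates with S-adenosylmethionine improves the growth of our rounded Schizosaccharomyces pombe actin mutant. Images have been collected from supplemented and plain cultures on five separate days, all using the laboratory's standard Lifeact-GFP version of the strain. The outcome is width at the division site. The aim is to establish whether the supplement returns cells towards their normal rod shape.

These widths arise from mutation, supplement and reporter acting together. Lifeact can partly normalize shape and thereby conceal a treatment response. Before interpreting a null result, we will measure calcofluor-stained mutant and wild type, with and without reporter and supplement. For each day, we will subtract the tagged mutant's narrowing from the untagged mutant's, reporting the mean and confidence interval. Any reporter effect makes untagged cells decisive. We will also repeat this after deleting a degrading enzyme, retaining untreated controls. Stronger rescue would suggest intact action, and a higher required dose would suggest nutrition.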